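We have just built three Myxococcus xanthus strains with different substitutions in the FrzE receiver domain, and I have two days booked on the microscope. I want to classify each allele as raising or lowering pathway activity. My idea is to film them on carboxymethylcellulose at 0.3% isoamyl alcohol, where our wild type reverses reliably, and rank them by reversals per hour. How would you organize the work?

Choosing one dose with plentiful wild-type reversals is customary, but it could turn your ranking upside down. Receiver mutants that lose inhibition reverse excessively at low stimulus and nearly stop at high stimulus, so they would look inactive.

Spend your booking on a titration. Run all alleles, wild type and a kinase null at 0, 0.03, 0.06, 0.075, 0.09, 0.15 and 0.3%. Look for curves that begin above wild type and fall beneath it, without imposing a saturating fit. Compare alleles on both sides of the crossover you find, since its position depends on conditions. Take frames every 15 seconds for at least 10 minutes per cell, count only direction changes with a fluorescent FrzS pole switch, and divide by tracked time.

For any allele whose reversals collapse, next delete the amplifier FrzZ. Recovery to roughly the moderate frzZ single-mutant rate supports excess signaling, whereas insufficient signaling predicts no recovery. Finally, check that hyperactive FrzCD reproduces the drop without alcohol, which excludes toxicity. These tests support over-signaling genetically, but its mechanism remains unknown.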